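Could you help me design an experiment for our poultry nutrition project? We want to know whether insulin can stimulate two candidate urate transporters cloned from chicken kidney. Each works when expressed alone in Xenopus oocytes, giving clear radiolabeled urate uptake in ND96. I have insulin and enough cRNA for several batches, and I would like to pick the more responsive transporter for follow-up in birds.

Work without external potassium, because ND96 contains enough to mask responses through the frog's receptor and misorder your candidates.

1. After expression, rinse into ND96 made with NaCl replacing its KCl.
2. Stay in this medium for 30 minutes with 1 μM insulin and 60 minutes of uptake, checking linearity.
3. Repeat in ordinary ND96, giving both media insulin-free and water-injected controls.
4. Compare background-corrected absolute gains alongside fold changes, since omitting potassium can shift each baseline differently.

Verify Akt phosphorylation before dismissing either candidate. The ranking in birds will need its own test.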